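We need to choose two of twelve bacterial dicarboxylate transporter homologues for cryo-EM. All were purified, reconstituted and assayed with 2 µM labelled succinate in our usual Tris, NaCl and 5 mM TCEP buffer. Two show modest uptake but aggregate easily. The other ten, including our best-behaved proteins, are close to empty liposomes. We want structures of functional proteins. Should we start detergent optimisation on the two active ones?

Hold off on choosing, because your ranking may reflect tolerance of TCEP. That reductant is a flexible tricarboxylate, present here at 2,500 times the succinate concentration. Although it looks too large for the site, 5 mM can silence a working dicarboxylate transporter. Your ten negatives are therefore still candidates.

Reassay the panel without reductant, removing TCEP carried over from purification as well. Alongside, run 0.5 mM TCEP, 5 mM TCEP and 5 mM β-mercaptoethanol, each with empty liposomes. Match sodium and potassium, and measure the final pH, since TCEP hydrochloride is acidic. If uptake fails only in high TCEP, the additive explains the negative result. Rescue by extra succinate would support competition.

This behaviour is documented for just one transporter, and homologues may differ, so confirm a harmless level for each finalist. Rank them by initial rate under those conditions together with sample quality. Use the validated reductant for grids too, because a supposedly substrate-free sample in millimolar TCEP might have the additive bound.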